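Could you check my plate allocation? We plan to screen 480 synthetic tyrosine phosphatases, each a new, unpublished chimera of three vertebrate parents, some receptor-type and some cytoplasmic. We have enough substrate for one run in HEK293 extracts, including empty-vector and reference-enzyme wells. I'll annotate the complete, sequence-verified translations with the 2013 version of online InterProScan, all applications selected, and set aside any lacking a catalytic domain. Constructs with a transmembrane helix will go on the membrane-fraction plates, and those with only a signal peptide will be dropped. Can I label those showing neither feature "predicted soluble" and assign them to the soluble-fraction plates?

The label depends on whether a blank result means that both features were sought and not found. As I recall, online InterProScan in 2013 included TMHMM and SignalP, with Phobius in version 5, so selecting all applications covers both. These predictors work from the sequence itself, so unpublished chimeras are at no particular disadvantage against catalogued proteins. Constructs retaining a receptor parent's membrane span would also make it obvious if those predictions were missing.

Truncated or misread sequences could hide an N-terminal signal or a C-terminal anchor, but your translations are complete and verified. Mixed parentage is no obstacle either, since a catalytic domain from a receptor can be soluble once separated from its membrane span, and you are classifying by the segments each construct actually contains. Signal peptides and N-terminal helices are sometimes confused, but that mainly moves constructs between your membrane and dropped groups, leaving the group with neither feature unaffected.

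Some constructs could still leave the soluble fraction through misfolding, lipid modification, a weakly predicted tail anchor or binding to membranes or cytoskeleton. They would look less active than a well-behaved reference enzyme, so a negative well will mean only that no activity was detected in that fraction. That is an ordinary limit of an extract screen, and "predicted soluble" promises nothing more. With substrate for one run, testing both fractions would cost you coverage of the library, while the soluble fraction remains the likeliest place to find active enzyme from these constructs. Your empty-vector wells provide the baseline for endogenous phosphatase activity.

The risk of systematic misallocation is low. Go ahead and label them "predicted soluble" and assign them to the soluble-fraction plates as planned.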